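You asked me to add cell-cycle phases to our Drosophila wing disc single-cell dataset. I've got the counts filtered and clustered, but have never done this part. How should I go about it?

Score each cell for S and G2/M genes using fly markers, since the lists built into Seurat are human.

1. Download the Drosophila cell-cycle list from the Harvard Chan Bioinformatics Core's tinyatlas on GitHub. Match its FlyBase IDs to our gene names and check that most are present.

2. Use log-normalised counts for all genes, rather than integrated values or only the variable genes.

3. Run CellCycleScoring in Seurat, or score_genes_cell_cycle in Scanpy, with the two lists. Keep both scores as well as the phase label.

4. Plot the scores against each other and on the UMAP. PCNA, RnrS and the Mcm genes should be high in S cells, and CycB, polo and aurB in G2/M.

5. Compare phases by cluster and sample. In late third instar discs, expect few S cells along the future wing margin, where cells arrest. Check that G1 calls don't simply track low UMI counts, since G1 only means neither score was positive.

If the labels disagree with the markers, adjust the cutoffs from the score plot and mark borderline cells as uncertain. The scores are relative, so treat percentages as approximate. There's no need to regress out the cycle unless it splits one cell type into several clusters.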